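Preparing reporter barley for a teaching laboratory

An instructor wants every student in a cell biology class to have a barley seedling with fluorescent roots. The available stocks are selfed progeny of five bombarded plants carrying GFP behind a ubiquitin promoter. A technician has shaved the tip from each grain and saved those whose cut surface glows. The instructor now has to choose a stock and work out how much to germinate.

The cut surface reveals expression in endosperm, and an embryo with the same inserts may remain dark. In bombarded wheat, this costs about a tenth of the expected seedlings on average, and all of them in occasional events. Neither a constitutive promoter nor 3:1 segregation guarantees agreement. Those rates have a narrow basis and may not transfer to barley or this promoter, so each stock needs its own check.

Halve about 40 glowing grains and a dozen dark ones per stock. Germinate the embryo halves in numbered wells, and record root fluorescence beside each endosperm score. Among the glowing grains, let a be the number with fluorescent roots and b the number without. Then N saved grains should give N × a/(a+b) usable seedlings, before germination losses. Even with no failures among 40, the true failure rate could be about 3/40, or 7.5%.

Choose a stock with close agreement and hold another in reserve. Sowing more will not help a stock that expresses only in endosperm. Inspect the roots before the class.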